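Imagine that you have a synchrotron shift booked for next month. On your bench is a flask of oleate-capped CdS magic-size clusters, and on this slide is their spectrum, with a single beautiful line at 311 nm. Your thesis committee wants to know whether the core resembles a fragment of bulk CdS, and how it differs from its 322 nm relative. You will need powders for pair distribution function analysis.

You will be tempted to crash out what you have. But that spectrum describes the sample before cleanup, and cleanup itself can convert some oleate clusters to ordinary quantum dots. Those dots contribute extended order, so you might tell your committee that the core is bulk-like for the wrong reason.

Your first and most important move is to go back and make the cadmium precursor from phenylacetic acid. The resulting clusters come through purification better. We don't know why, the evidence is qualitative, and laboratories do not all agree, so you will test it as you go.

Second, take the heat away before dots appear. Borrow the oleate recipe, which is four cadmiums per sulfur, with 30 mmol/kg sulfur in octadecene, for 20 minutes at 180 °C under nitrogen. Tune it for the new precursor's solubility and reactivity.

Third, let the absorption grow to a plateau. For oleate, around 20 hours at 4 °C selects 311 nm, and 60 °C selects 322 nm.

Fourth, practice the cleanup on a small portion. Oleate clusters drop out with three parts isopropanol to one part toluene by volume. Alcohol can favor the 311 nm isomer, so also try something aprotic. Take spectra at the start, after every wash and once dry. You want the same peak, about 10 nm wide, with nothing emerging to its red side. Stop once the free ligand is gone.

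Fifth, dry fast under vacuum and measure soon. Remember that dryness does not lock the isomer! Powder can go from 322 to 311 nm at 15 °C and return at 50 °C. Clock that change in your material, and manage temperature on the pump, on the shelf and in the beam.

Finally, take another spectrum after scattering and read your PDF. Both isomers show peaks near 2.46 and 4.15 Å, but the feature near 8 Å is single for 311 and split for 322. If sharp peaks carry on past about 20 Å, suspect dots.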